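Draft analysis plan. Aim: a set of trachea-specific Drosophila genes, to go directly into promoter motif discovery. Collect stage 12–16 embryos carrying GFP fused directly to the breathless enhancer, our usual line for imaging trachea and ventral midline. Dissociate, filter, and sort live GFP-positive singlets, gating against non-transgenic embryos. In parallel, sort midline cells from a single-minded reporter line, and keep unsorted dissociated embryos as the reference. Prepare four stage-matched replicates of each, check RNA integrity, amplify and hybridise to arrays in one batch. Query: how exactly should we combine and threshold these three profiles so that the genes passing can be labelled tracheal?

The obvious rule is to keep genes enriched in the breathless sort over both whole embryos and midline cells. That makes them tracheal only if the sorted population consists of trachea plus midline and little else. Stage matching, replication and a single batch handle most technical variation, while singlet gating and non-transgenic embryos limit passengers and autofluorescence. None of these identifies the cells that really contain GFP.

Could there be a third population? The line is trusted from imaging, where bright tubes dominate, but a sorter gated just above background also collects dim, scattered cells. A direct fusion avoids GAL4-related artefacts, yet could still have weak expression elsewhere. More specifically, many midline glia die during these stages and are eaten by macrophages. A macrophage holding GFP-labelled debris is a live, fluorescent singlet, with no counterpart in the non-transgenic control.

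Would the midline comparison remove its transcripts? Only if the single-minded sort collected a similar share of such cells, which depends on reporter brightness and on what they have eaten. Otherwise, blood cell genes could pass both comparisons reproducibly, and their shared promoter motifs would look convincingly tracheal. Tighter statistics would not help. I cannot say that this contamination will occur, but it is plausible enough that I would not assign tissue identity from these three profiles alone.

I would fit one linear model to the normalised log intensities and require at least twofold enrichment over each of the other populations, with a false discovery rate below 5 percent in both contrasts. This will sacrifice shared genes, possibly breathless itself, which suits the aim of specificity. I would call the survivors candidates, and check them for macrophage markers such as serpent, croquemort and Peroxidasin. Only candidates whose embryonic in situ patterns show expression restricted to trachea should then be labelled tracheal and enter motif discovery.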